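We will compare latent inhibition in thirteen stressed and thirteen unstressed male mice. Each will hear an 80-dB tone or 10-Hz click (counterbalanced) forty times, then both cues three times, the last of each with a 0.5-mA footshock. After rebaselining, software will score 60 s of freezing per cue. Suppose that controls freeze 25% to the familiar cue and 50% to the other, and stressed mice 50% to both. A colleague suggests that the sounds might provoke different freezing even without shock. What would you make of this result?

I would read this as latent inhibition in the controls and its loss in the stressed mice, provided the group-by-cue interaction holds up against the variation between animals.

Controls freeze 25 percentage points less to the pre-exposed cue, although both cues had the same pairing with shock. Stressed mice show no such gap. The groups also match at 50% on the comparison cue, well below the ceiling, so generally stronger fear or saturated freezing is a poor explanation. The change lies specifically in the effect of pre-exposure.

Could the sounds themselves produce this pattern, as your colleague wonders? A click might be more alarming than a tone, but each serves as the familiar cue in about half of each group. Splitting thirteen mice seven to six leaves very little imbalance: even a 20-point difference between the sounds would shift the mean gap by only about 1.5 points.

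Counterbalancing does not equalize familiarity, so novelty needs separate thought. To explain the control result, it would have to add about 15 seconds of freezing in a 60-second test. An unpaired sound at this level usually causes orienting and brief pauses, and by testing even the less familiar cue has been heard three times. Stressed mice would also have to keep freezing substantially to a harmless sound after forty exposures, while showing no extra response to the newer one. That combination is unlikely, whereas a cue paired with a 0.5-mA shock can readily produce the freezing you describe.

Report each mouse's difference between cues and compare those scores between groups, with a confidence interval. The finding is that stress removed the normal reduction in conditioned freezing that follows pre-exposure in these male mice.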